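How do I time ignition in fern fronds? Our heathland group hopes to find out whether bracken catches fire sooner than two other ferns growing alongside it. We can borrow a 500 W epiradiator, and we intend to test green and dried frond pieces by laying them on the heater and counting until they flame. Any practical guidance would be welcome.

The customary move is to lay the material on the disc and start counting, but it can leave you with nothing to count. Grass leaves treated that way on a 500 W epiradiator ignite without any delay, and species cannot be told apart.

South African grasses become measurable, at about one to four seconds, when they are held above the disc. Whether ferns follow suit is unsettled, but I would start from the grass settings. Rig a 2-mm wire mesh with a 1 cm gap beneath it, and get a thermocouple reading of 370–400 °C before adding anything. Keep the vertical airflow at 0.1 m/s. Use 0.2 g of frond in 2-cm pieces, and take the time from footage shot at 25 frames per second.

To check the transfer, burn about five portions each of your driest and wettest fronds on the disc, then repeat on the mesh. Consistent disc times that are much longer than placement would let you stay there. If the fronds catch on touching it and the mesh gives a countable wait, test all three ferns on the mesh.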